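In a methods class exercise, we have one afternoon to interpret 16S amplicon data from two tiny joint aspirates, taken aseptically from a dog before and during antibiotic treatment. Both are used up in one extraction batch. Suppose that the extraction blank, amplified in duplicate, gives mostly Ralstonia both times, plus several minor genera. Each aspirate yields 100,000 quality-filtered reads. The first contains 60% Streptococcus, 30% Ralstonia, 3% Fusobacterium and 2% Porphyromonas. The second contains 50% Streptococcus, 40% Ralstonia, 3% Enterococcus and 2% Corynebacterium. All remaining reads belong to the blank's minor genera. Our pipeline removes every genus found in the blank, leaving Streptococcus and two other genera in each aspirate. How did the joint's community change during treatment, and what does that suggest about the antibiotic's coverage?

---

The filtered table invites a story in which anaerobes disappear, Enterococcus and Corynebacterium replace them, and Streptococcus holds steady at 92% and then 91%. That story depends on how much template lay behind the reads.

The discarded Ralstonia provides a rough scale. Reagents should contribute similar amounts to each tube in a batch, so it acts as an accidental internal standard. Trace contamination taking 30% to 40% of the reads implies that both aspirates held very little bacterial DNA. Each apparently changing genus is only a tenth or less of that trace, and could represent a handful of molecules. Sequencing 100,000 reads merely recounts their copies.

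Absence from the blank might seem to authenticate those genera, and it does argue against their being consistent reagent contaminants. However, duplicate amplifications sample just one extraction, and rare contaminants can land in one tube and miss the next. The blank also never passed through skin or a needle. Fusobacterium and Porphyromonas make a plausible pair from a bite, but also from licked skin. Even if they were in the joint, such scarce templates could be missed in a second tiny aspirate. With both samples used up, independent extractions cannot settle this.

Streptococcus survives these objections much better, since it dominates both aspirates and is absent from the blank. Its ratio to Ralstonia falls from 2 to 1.25, which might suggest a decline of nearly 40%. Yet differences in aspirate volume, recovery and amplification could easily produce that change. Killed bacteria also leave amplifiable DNA, so persistence does not demonstrate resistance.

The class should report that Streptococcus DNA dominates both low-biomass samples and probably came from the joint, showing the unfiltered proportions beside the blank. The turnover of minor genera is quite likely to be sampling noise or sporadic contamination, although their origin remains uncertain. No community change has been established, and these data support no conclusion about the antibiotic's coverage.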